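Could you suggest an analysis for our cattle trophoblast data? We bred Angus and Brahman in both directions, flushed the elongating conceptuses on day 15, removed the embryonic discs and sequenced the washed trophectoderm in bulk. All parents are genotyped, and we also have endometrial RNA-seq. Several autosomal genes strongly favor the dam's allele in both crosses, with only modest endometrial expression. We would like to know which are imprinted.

Test directly for a parent-of-origin effect at informative SNPs. Subtract the Angus allele's share when it comes from the sire from its share when it comes from the dam, and accept significant, replicated absolute differences of 0.4 or more. Maternal calls become doubtful where trophoblast has invaded the uterus and carries away boundary cells poorly represented in a bulk maternal reference. On day 15, your conceptuses were still floating free, so no such boundary existed. You can report qualifying genes as imprinted in trophectoderm at that stage.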